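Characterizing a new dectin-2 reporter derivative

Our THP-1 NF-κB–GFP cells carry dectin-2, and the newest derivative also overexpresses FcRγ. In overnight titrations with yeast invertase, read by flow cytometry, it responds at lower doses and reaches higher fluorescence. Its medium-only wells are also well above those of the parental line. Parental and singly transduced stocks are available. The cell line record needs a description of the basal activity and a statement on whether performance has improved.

Such data can arise because medium-only wells still contain ligands. Cells carry high-mannose glycans that dectin-2 binds, and extra FcRγ can turn this weak recognition into visible GFP. Recording it all as spontaneous would overstate ligand-independent signaling.

1. Measure parental, receptor-only, adaptor-only and double-expressing cells together. This establishes receptor dependence, though not binding. Equally bright parental cells would point to another cause.
2. Grow the derivative for about 48 hours in ordinary medium, 25 mM mannose or 25 mM galactose. Mannose occupies the receptor without clustering it, and galactose is the nonbinding control. Do not shorten this step, because existing GFP clears slowly.
3. Keep the sugars present through a 16-hour mock stimulation, then run the cells. A mannose-specific drop supports glycan recognition. The remainder could be incomplete competition, old GFP or spontaneous signaling.
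4. Confirm that mannose spares an unrelated response, such as dectin-1 signaling, since it can alter metabolism.
5. If these checks agree, record "likely self-recognition." The glycans could be on the same cell, on neighbors or in serum. Supporting evidence is narrow, so retest each new lectin.
6. For lines with and without extra FcRγ, acquire about 100,000 cells over nine or ten doses from zero to saturation. Whole distributions matter, because greater brightness and a lower EC50 can accompany a loss of information.
7. Bin fluorescence and compute I = H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p. Maximize I over dose probabilities to obtain channel capacity.
8. Resample at several sizes N, regress capacity on 1/N and keep the intercept, since sparse bins inflate estimates. Use a bin count where estimates plateau and shuffled data give nearly zero bits.
9. Claim better dose discrimination only if capacity rose. Explain any change by comparing signal power, the variance of per-dose means, with noise power, the mean of per-dose variances.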